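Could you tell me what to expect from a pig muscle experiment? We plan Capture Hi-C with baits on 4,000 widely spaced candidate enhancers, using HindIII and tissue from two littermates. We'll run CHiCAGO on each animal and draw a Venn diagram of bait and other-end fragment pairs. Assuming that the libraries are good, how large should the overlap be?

Your diagram will count two detections as one only when their coordinates are identical. If a signal spreads over several positions and each gets few counts, luck determines which position crosses the calling threshold. One animal may therefore register a loop on one fragment, and its littermate a little further along. That loop would fill both outer parts of the diagram, making the pigs look less alike than they are.

With promoter baits, good replicates often miss each other in this way. Exact agreement is roughly a fifth or a little less for CHiCAGO, under a tenth for ChiCMaxima and up to half for GOTHiC, which is no ranking of loop quality. I suspect your dispersed enhancer baits will behave similarly, but even the promoter results differ between labs.

To find out, plot the distance from each call to its bait's closest call in the littermate. Displaced calls should pile up within a few fragments. Pick a tolerance from that plot, starting around 20 kb, and show exact and tolerant overlaps with denominators. Treat tolerant matches as regions, too broad to identify single regulatory elements, and run both replicates jointly in CHiCAGO for your final list.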